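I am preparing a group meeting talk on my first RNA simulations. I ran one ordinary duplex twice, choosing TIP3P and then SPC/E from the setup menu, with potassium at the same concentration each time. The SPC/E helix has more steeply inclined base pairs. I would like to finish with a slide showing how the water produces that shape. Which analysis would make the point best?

Test the potassium before blaming water. That menu probably changed your ion parameters too, and SPC/E's K⁺ binds more to the major groove and phosphates at equal concentration. It is the likely main cause, though evidence is limited.

Rerun each water with the other's ions, keeping box size and ion numbers fixed. In all four setups, measure inclination without the two end pairs on each side, and count K⁺ within about 3.5 Å of RNA. If both follow the ion set beyond replicate noise, credit the ions. Whatever difference persists with identical ions belongs to water.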